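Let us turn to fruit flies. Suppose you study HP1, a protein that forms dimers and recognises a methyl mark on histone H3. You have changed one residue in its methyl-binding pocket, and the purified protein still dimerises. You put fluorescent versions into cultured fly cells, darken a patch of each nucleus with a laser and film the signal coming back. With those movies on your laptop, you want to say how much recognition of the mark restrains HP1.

What would faster recovery tell you? Only that something holds the protein less firmly. Size counts for little, since tripling mass slows free diffusion only about 1.4-fold. Contacts with slow partners count for a great deal, and your substitution could have broken one while sparing the dimer. Influenza polymerase offers a warning: its PB2 F363A mutant assembles properly and moves fast, but it has also largely let go of host RNA polymerase II.

So pull both versions of HP1 out of cells. Blot for endogenous partners, such as the methyltransferase Su(var)3-9, divide each signal by the HP1 recovered, and repeat with fresh preparations. You want a mutant whose ratios match wild type.

Now, what would unchanged recovery tell you? Very little, unless the pocket is really dead. Test your own construct against wild type for binding to methylated peptide and for silencing, whatever its reputation.

If binding is gone, partners remain and movement is normal, the mark probably is not the main restraint. Add an independent mutant if you can. Should two verified mutants disagree, suspect an extra defect in the one whose mobility changed.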